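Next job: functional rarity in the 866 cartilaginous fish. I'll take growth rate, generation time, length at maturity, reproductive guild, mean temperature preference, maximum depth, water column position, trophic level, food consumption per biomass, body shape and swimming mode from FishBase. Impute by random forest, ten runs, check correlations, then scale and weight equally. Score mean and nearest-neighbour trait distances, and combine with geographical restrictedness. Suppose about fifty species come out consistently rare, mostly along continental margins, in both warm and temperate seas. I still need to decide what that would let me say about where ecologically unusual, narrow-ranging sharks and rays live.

I could say that the sharks and rays combining unusual traits with narrow ranges live mainly along continental margins, in temperate as well as warm seas. That describes about 6% of the species assessed, with unusualness defined by these eleven traits.

The pattern makes biological sense. Shelves and slopes are broken up by depth, temperature and stretches of deep ocean, and cartilaginous fish have no planktonic larvae to cross those barriers. Oceanic species can be very unusual, but generally range too widely to qualify.

Could this simply follow from most cartilaginous fish living on margins anyway? It could, and that would matter if I claimed that margins produce rarity disproportionately. My question is where these species live, and their locations are the same however many ordinary species surround them. Their consistent ranking also makes it unlikely that the list comes from one chance imputation.

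I'll list the fifty with their distinguishing traits, map their ranges, and note that protecting only tropical coasts would miss some of them.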